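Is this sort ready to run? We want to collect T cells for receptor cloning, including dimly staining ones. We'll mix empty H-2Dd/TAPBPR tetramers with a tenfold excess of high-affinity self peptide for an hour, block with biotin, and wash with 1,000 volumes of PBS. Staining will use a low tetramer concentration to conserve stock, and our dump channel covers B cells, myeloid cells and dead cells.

Best answer: Most people would fret about junk in a dim gate, but your dump channel deals with the main sources.

I'd question the assumption that a strong ligand quickly evicts whatever is holding its site open. Affinity for the free protein doesn't tell you how fast it enters a distorted one. Meanwhile, anything still attached rides through the washes.

In your tubes the holder is TAPBPR, and some of each preparation will be incompletely loaded. At low concentration, the dim cells you want are the likeliest to fall below the gate, biasing your collection towards strong binders.

So it isn't ready yet. H-2Dd still carries TAPBPR after one hour, however thoroughly you rinse it, and you can expect to need about 2.5 times as much for half-maximal staining. Keep the tenfold excess, but leave it overnight at 4 °C. Don't count on warmth or extra peptide as a shortcut. After washing, run SDS-PAGE next to a no-peptide control, and sort once the chaperone band near 45–50 kDa is missing from your loaded sample.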